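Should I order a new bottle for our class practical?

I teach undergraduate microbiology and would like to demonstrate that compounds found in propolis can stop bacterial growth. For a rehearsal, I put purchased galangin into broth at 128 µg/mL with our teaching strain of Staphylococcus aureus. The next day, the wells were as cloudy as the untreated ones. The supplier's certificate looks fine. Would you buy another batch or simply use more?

Best answer: First run your existing galangin through twofold dilutions from 512 down to 8 µg/mL, and inspect the whole row even if the strongest wells are cloudy.

Galangin is among the flavonols that can suppress S. aureus over a very short range, with bacteria reappearing at double or quadruple the minimum inhibitory concentration (MIC). Adding more might take you further from the useful dose. Your rehearsal shows neither a bad bottle nor "MIC > 128."

Use equal solvent in all wells, and compare each with an uninoculated twin so that precipitate isn't mistaken for growth. Pursue any dose that cuts growth by about half, and dilute further if 8 inhibits. If a clear well sits below cloudy ones in concentration, repeat with hourly OD600 readings over 24 hours. Record both the lowest reliably inhibitory dose and the growth above it.

Try this on your teaching strain before writing the handout, since the effect is thinly documented and labs' findings conflict. Any substitute needs its own row too, as other flavonols may require higher doses or kill without regrowth.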